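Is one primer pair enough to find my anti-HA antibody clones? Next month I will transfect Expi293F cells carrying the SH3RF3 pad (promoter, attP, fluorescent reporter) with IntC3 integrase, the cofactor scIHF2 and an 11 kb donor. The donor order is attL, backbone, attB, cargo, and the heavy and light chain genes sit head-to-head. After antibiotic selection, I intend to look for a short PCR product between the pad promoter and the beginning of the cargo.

Add a reaction pairing your promoter primer with a backbone primer that faces the donor's attL site. In the system you describe, targeted survivors of selection predominantly have the whole plasmid joined to the pad through attL. Their locus reads promoter, attP, backbone, attB, cargo, attL, reporter, so they will not give your short band.

Run both pairs on the selected pool, using parental cells as a negative control and an integrant from an attB-only donor as the positive control for your original pair. Size and sequence the bands, because that pair can also reach across a retained backbone. If both routes show up, type each clone for both.

Pick plenty, since only around a third of resistant, correctly fluorescent colonies in this system are targeted. Sequence both junctions, confirm the internal order by PCR, and check copy number by Southern blot.

**Follow-up:** Odd, since attB is attP's normal partner. Do we know why attL wins?

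**Reply:** The reason is unsettled. IntC3 might prefer attL, or attB insertions might be lost by recombining again. You need the same screen either way, so order the backbone primer.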